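A few nanoliters of manganese injected into mouse cortex can brighten the distant brainstem on an MRI scan within hours. By the next day that signal has dimmed, probably because removal outruns the dwindling supply. A next-day scan understates the connection.

Monkey blood cells present a similar difficulty. Their interferon can be stained only if it is trapped inside them by blocking secretion. Sooty mangabey cells respond briefly, so a late block makes them look unresponsive. Both measurements arrive after the event has largely passed.

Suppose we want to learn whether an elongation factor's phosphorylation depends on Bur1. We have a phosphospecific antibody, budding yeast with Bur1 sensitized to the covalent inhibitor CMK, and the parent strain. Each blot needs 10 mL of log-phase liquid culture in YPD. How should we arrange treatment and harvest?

We are again starting a process and choosing when to look, and whatever restores the original state will shrink the effect in the meantime. Adding CMK corresponds to the injection or stimulus, and harvest to the scan or block. A harvest hours later could show restored phosphorylation, and we would wrongly dismiss a real target. The probable reason is fresh kinase made after free drug has declined.

The timing has to come from experience with Bur1. First confirm the strain by spotting dilute cells on agar with 10 µM CMK, where growth can stay blocked for days. In liquid, recovery can begin by 60–90 minutes, so add 20 µM and harvest both strains before treatment and at 15 minutes. Laboratories do not all see recovery, so follow a known substrate, the Rpb1 linker, through 90 minutes. For longer treatments, try redosing every 20–30 minutes and verify by blot.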